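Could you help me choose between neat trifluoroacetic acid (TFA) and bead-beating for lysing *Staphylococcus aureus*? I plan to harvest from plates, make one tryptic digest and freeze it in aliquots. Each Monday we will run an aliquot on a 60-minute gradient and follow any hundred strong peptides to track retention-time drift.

You would be relying on a brief chemical treatment to open a thick-walled cell, and whatever stays enclosed can go undetected. That may be why TFA gives only about a third as many peptide identifications as bead-beating in *S. aureus*, despite complete killing and a normal protein yield. Anyone seeking deep coverage has to validate lysis by identifications in the species itself.

For the loss to mislead you, though, your answer would have to depend on the missing peptides. You need any hundred out of thousands, and every aliquot contains the same ones.

Take the quicker route with TFA. Treat about 2 OD units with 50 µL for 5 minutes at 55 °C, neutralise with 450 µL of 2 M Tris base, then digest and aliquot.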